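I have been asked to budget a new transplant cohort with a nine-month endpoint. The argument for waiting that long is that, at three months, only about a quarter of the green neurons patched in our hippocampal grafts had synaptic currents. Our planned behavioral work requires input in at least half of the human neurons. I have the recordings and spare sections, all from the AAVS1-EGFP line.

Before pricing cages, I need to know whom that quarter represents. Neurons can turn EGFP off despite the AAVS1 site, perhaps especially as they mature, though the evidence is sparse. Supposing only 40% remain visible, the true proportion could run from 0.4 × 0.25 = 10% to 10% + 60% = 70%. We might already meet our requirement. I will identify human neurons by antibody, blind to EGFP, and then count those whose native signal is patchable. If the resulting range straddles half, I will request recordings from dark, subsequently verified human neurons before recommending the delay.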